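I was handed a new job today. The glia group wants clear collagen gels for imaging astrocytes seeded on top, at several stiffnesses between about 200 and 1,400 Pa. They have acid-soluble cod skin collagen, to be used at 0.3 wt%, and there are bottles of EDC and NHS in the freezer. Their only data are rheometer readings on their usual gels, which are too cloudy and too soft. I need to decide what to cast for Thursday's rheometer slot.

What stands out is that this collagen is still dissolved in acid, so the crosslinker has to build the gel itself. My habit of using NHS:EDC at 0.5 to 1 comes from strengthening existing scaffolds. When dilute tilapia collagen is gelled directly, those ratios make stiffness respond irregularly to dose. I will hold the molar ratio at 0.1 and vary EDC. Dropping NHS entirely would probably leave the gels two to three times softer.

I will also skip a doubling series from a few millimolar. With tilapia, 10 mM EDC is too little for a stable gel, while 22 to 100 mM spans roughly 150 to 1,500 Pa. Beyond that, stiffness levels off without falling. I have no such figures for cod, so I must calibrate.

1. I will keep the collagen in dilute HCl at pH 3 and leave out neutralizing buffer, which encourages cloudy fibrils.
2. I will make fresh crosslinker in water with NaCl to give final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM, with equal salt throughout.
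3. I will chill both solutions on ice, combine them, shake about 20 times, spin for one minute at 1,000 rpm and 4 °C, and return the tubes to ice.
4. I will promptly pour 2 mL per 35 mm dish, leave the dishes overnight at 25 °C, and wash six times in PBS for 40 minutes each.
5. After 24 hours, I will run parallel-plate frequency sweeps at 37 °C. I want transparent gels about 1.5 mm thick, with storage modulus above loss modulus throughout.
6. I will interpolate between neighboring points for each target, since the curve probably flattens as EDC rises.

If the softest gel is thin or reads erratically, I will raise its dose at the same ratio. I should also warn the group that their cells may need an adhesive coating.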